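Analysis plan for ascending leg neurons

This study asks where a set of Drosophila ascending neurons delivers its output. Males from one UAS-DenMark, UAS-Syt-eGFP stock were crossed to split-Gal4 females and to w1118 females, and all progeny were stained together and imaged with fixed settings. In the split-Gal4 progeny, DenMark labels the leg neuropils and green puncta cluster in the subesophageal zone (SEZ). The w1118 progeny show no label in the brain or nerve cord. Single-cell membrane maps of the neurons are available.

The w1118 progeny carry the reporter without any Gal4, and their SEZ is unlabeled. This settles a question that would otherwise delay the analysis. According to a qualitative account from a single laboratory, the dual reporter can generate green SEZ signal unrelated to the driver, which could be mistaken for terminals. Such expression would have appeared in these animals, since they share the stock, staining and acquisition settings. We will therefore interpret the markers conventionally, without further reporter tests.

1. We will register the stacks and the membrane maps to a common template.
2. We will apply one detection threshold to all specimens, set above the image noise in the w1118 progeny.
3. We will count Syt-eGFP puncta along the mapped branches in single optical sections and measure DenMark-positive volume in each neuropil.
4. We will summarize both measures by region, treating each fly as one replicate.

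SEZ puncta that meet these criteria will be reported as presynaptic sites, supporting input in the leg neuropils and output in the SEZ.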